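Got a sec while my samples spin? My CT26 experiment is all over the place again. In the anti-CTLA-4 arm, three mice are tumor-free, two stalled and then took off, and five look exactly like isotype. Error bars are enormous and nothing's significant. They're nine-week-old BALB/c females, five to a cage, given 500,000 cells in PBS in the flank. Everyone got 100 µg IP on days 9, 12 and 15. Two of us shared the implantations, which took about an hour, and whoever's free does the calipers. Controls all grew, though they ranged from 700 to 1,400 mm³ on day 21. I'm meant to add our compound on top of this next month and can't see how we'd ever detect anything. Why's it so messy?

That looks like normal CT26 biology. Anti-CTLA-4 typically splits mice into cures, escapes and nonresponders, so the mean describes nobody and the error bars balloon. A twofold range in controls is ordinary too, and three cures in ten leaves good room for your compound to improve things.

For next month, I'd change these:

- Make time to a preset volume your primary outcome, analyzed by log-rank, and show individual curves and cure counts.
- Randomize at about 60 to 100 mm³ and mix treatments within cages, since starting size strongly affects response.
- Put most of your mice into the antibody and combination arms, keeping smaller control and compound-only groups. Detecting a rise from 30% to 70% cures takes roughly 25 to 30 per arm.
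- Keep cells on ice, remix before each syringe, and use one implanter and one blinded measurer.

Before then, sort your existing mice by day 9 volume, cage, implanter and injection order. In particular, see whether the five nonresponders shared a cage. If they simply had the biggest tumors, tighter enrollment should help. Keep the 100 µg dose, because pushing the cure rate up would shrink your window.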